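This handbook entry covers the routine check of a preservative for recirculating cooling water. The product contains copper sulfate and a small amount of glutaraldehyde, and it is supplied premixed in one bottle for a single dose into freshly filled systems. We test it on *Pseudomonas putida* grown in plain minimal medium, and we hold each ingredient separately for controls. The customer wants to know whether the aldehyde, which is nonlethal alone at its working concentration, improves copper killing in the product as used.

The counts in this check come from dividing one culture among treatments, waiting for a fixed contact time and plating the survivors. Each colony represents a cell or clump that remained able to grow.

Such counts can depend on the order of addition when an aldehyde can reach cells ahead of copper. In *Mycobacterium tuberculosis*, methylglyoxal sensitizes when added with copper and para-hydroxybenzaldehyde when added a day earlier, while limited evidence suggests that each protects on the other schedule. Here both ingredients leave one bottle in a single dose, so neither has a head start. The usual simultaneous test answers the question, and no pretreatment arm is needed.

1. Wash the cells, disperse any clumps and dilute them into one batch of medium, so that all wells start alike.
2. Assign untreated, aldehyde-only, copper-only and complete-product wells. All four are needed to separate an interaction from the effect of either ingredient.
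3. Include several product strengths with matching single-ingredient doses, because the copper level that gives partial killing moves between runs.
4. Dose all wells together and hold them for the labeled contact time, which reproduces actual use.
5. Stop the exposure with a validated neutralizer, so that killing does not continue on the agar.
6. Plate from undiluted through about 10⁻⁶ to capture both high and low survival. Record counts below the detection limit as bounds, since zero has no logarithm.
7. Confirm that aldehyde alone leaves counts unchanged and that copper alone leaves countable survivors. Otherwise, added killing is hard to interpret.
8. Calculate I = log10(product / aldehyde only) − log10(copper only / untreated) at each strength. A negative value means that the aldehyde improves killing, and a positive value means that it hinders killing.
9. Repeat with independent cultures to confirm the sign, and report the result as applying to the premixed product.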